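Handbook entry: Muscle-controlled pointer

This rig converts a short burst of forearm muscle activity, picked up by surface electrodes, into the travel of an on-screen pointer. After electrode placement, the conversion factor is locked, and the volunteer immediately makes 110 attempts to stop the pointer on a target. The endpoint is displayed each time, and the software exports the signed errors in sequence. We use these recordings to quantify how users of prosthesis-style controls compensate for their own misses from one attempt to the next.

Recording begins before the volunteer knows how much contraction produces how much travel. The file therefore usually opens with a string of large overshoots or undershoots, which reflect learning the conversion. Left in, they outweigh the small later errors and make compensation look weaker, to a degree that depends on the volunteer's initial guess. Establish where each person's performance settles before calculating any rate.

1. Confirm that the block has no catch-trial perturbations, because these set learning off again. Perturbed blocks require regressing the following error on perturbation size, which yields a rate not comparable with this one.
2. Fit a constant alone to errors 101–110 by robust regression with bisquare weights. Starting at the end uses the most practiced attempts, and the weights limit the influence of stray twitches.
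3. Log the 95% confidence interval width, 2·t(0.975, n−1)·SE, where n counts the attempts and SE is the constant's standard error. This shows how precisely the mean is known.
4. Move the start back by one attempt and refit, repeating down to attempt 1. Covering every start prevents stopping at a chance dip.
5. Adopt the window with the minimum width. Precision generally improves as settled attempts enter and deteriorates once learning attempts do, so this marks the steady state.
6. Inspect the window on a plot for a flat band around zero. A minimum exists even if the volunteer was still improving, and a very short window deserves suspicion.
7. Inside the window, fit e[t+1] − e[t] = b0 + b1·e[t] robustly. Enter −b1, its confidence interval, and the attempt range in the record, so that others can reproduce it.
8. Refit from a slightly later attempt and look for a similar value. Evidence for the window rule is mostly from simulations, so it needs checking on our recordings.
9. Compare the rate with rates from the same errors in shuffled order. Independent noise produces a value around one without any compensation, so the rate is an index and not a literal proportion corrected.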